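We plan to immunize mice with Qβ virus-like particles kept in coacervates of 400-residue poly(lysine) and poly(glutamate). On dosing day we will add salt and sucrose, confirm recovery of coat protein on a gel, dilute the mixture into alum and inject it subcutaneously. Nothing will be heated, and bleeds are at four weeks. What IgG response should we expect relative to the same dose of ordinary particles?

Your release step frees the particles, but it takes nothing out of the tube. Whatever protected a cargo during storage is then present when that cargo has to bind something else, and a material chosen for clinging to it may go on clinging. A measure of how much cargo came back won't reveal this.

Your particles have to meet both alum and B-cell receptors. Long charged chains could compete for the first or hide epitopes from the second, and the salt and sugar might also disturb adsorption. The gel would look the same in every case. Since polycations can be adjuvants, reasoning alone doesn't give the direction. What is known is that a parvovirus handled this way raises less IgG with alum than free virus does, despite being unheated and infectious. That is narrow evidence, with no established mechanism, but your particles are also nonenveloped.

So provisionally expect less IgG, and regard the polypeptides as likely interference. Find out with a pilot of four groups: free particles in buffer, free particles in release solution, the same with polypeptides added, and coacervate-derived particles. Match antigen and alum doses, and include a polypeptide-only control. Titrate the sera against native particles. Successive comparisons should show how much the vehicle, the polypeptides and encapsulation each cost you.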